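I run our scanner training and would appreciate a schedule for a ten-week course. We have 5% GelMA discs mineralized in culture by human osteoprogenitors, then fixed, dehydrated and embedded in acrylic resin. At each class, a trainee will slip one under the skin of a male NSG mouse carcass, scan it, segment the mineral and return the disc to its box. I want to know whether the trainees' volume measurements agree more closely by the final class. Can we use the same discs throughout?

Yes, you can. Mineralized GelMA loses its CT signal within weeks when it sits under the skin of a living mouse without added BMP-2. Your discs are set in resin and spend only a scanning session inside a carcass. Their mineral needs no growth factors to maintain it, and it is not exposed to living tissue that could dissolve or clear it. Give every trainee the same discs and scan settings, and compare the spread of their volume measurements between the first and tenth classes.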